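Ribosome pairs can crowd micrographs of a fraction purified as single ribosomes, I read today. In bacteria with a long form of the pairing protein, ribosomes carrying it probably catch partners after separation, which spoils the supposedly pair-free control.

Platelets in citrated blood likewise clump during hours on a mixer, until a normal count reads low. The mechanisms differ, but each tube's contents move on between preparation and measurement, while its label stays the same.

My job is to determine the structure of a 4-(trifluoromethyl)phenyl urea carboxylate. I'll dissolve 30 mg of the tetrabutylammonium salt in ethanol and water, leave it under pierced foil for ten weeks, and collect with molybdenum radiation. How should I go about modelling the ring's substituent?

My label will be ten weeks old, and the salt will have been beside water throughout. Trusting it could make me assign the parent's atoms to a product. Unlike pairs or clumps, a covalent change won't show under a microscope, so I need geometry and mass.

Such a salt's CF₃ can convert to carboxylic acid in this solvent, though the evidence is slight. I'll therefore refine without the terminal atoms first. Two difference peaks around a planar carbon, at about 1.21 and 1.31 Å, would indicate the acid. I'll also save the liquor and check it and washed crystals by negative electrospray for a 23.998 Da drop. I'll split fluorines only once I have evidence that they are there.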